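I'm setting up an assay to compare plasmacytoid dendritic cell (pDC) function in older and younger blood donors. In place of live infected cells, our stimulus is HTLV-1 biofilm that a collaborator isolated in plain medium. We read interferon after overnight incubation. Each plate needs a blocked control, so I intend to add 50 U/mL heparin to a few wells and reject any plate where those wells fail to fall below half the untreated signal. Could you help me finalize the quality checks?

Your biofilm meets heparin only after it has been isolated. The virions are therefore still embedded in matrix, where they are probably shielded from competition. Heparin can increase the interferon response to this material, perhaps by linking it to pDCs, so your rule could reject perfectly good plates. Inhibition attributed to heparin during extraction may reflect a loosened matrix and does not carry over to later addition.

I would proceed as follows.

1. Drop the heparin acceptance rule and use unstimulated pDCs to define background.
2. Try the envelope's receptor-binding domain as your blocked control. It inhibits sensing in co-culture, but validate it with your biofilm before setting a cutoff.
3. Put a soluble TLR7 agonist on every plate to confirm that the cells respond.
4. If heparin still interests you, titrate it against both biofilm and agonist. Read interferon at 20–24 hours and calculate treated/untreated ratios within donors. A rise confined to biofilm is consistent with improved adhesion.

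Evidence for the increase is slim, so do not make any particular rise a pass criterion either.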